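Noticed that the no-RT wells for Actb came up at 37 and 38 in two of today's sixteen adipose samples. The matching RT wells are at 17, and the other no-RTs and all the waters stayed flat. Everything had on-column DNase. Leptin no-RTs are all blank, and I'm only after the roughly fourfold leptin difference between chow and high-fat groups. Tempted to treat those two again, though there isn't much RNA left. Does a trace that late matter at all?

No, that trace doesn't matter, and I don't need to treat those two again. The no-RT wells are 20 to 21 cycles behind their RT wells, which works out to about a millionth of the Actb signal. The usual comfort margin is five to ten cycles, and a fourfold leptin difference is two whole cycles, so this can't measurably shift the normalization.

It's probably a copy or two of genomic DNA surviving the column. Actb has processed pseudogenes, so even intron-spanning primers can pick that up. With SYBR it could also be primer dimer, which the existing melt curves should show, but neither explanation changes anything. The blank leptin no-RTs and flat waters cover the other concerns.

Another DNase round would cost scarce RNA and mean those two were handled differently from the other fourteen. I'll keep all sixteen, note the two no-RT values and their gaps, and go ahead with the chow versus high-fat comparison.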